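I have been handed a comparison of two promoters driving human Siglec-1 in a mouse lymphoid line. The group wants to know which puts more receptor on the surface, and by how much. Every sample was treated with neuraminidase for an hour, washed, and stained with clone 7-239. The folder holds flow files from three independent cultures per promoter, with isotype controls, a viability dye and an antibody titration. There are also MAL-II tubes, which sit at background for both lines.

My first thought is to compare background-subtracted medians. Before I do, is there any reason that equal amounts of receptor would stain differently in these lines?

With 7-239 there can be. Siglec-1 binds sialic acids on its own cell, and this cis masking reduces staining despite the antibody's nanomolar affinity. If I were comparing sialylated cells with desialylated ones, a brighter signal could simply mean better access. I would then want separate tubes stained with 7D2, which is much less affected, as my guide to abundance.

But every sample here received neuraminidase, and MAL-II is at background in both lines. The masking ligands were removed from both sides of my comparison before the antibody went in. I can read 7-239 as relative abundance, and the files I have are enough.

This is the order I will work in.

1. I will check in the titration that the concentration used is on the plateau for the brighter line, since limiting antibody would compress the difference.
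2. I will confirm that samples being compared share cell numbers, staining conditions and detector settings, and that the signals are on scale.
3. I will gate live single cells identically and inspect the histograms. If either line contains a negative population, I will report the positive fraction and its brightness separately.
4. I will subtract the matching isotype median from each 7-239 median.
5. Within each replicate, I will divide the corrected median for the first promoter by that for the second.
6. I will report all three ratios and their geometric mean, with a confidence interval calculated on the log scale.

If the ratio is reliably above one, I will tell the group that the line with the first promoter carries more surface Siglec-1, by about that factor.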